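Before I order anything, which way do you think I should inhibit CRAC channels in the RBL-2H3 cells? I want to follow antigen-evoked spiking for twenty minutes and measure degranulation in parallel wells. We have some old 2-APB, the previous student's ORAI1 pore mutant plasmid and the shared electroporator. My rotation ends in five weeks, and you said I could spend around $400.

I'd buy Synta66 and use it at 10 µM. It's reasonably selective and reaches every cell, which matters for a whole-well degranulation assay. A few milligrams should fit your budget, but check delivery time. GSK-7975A at 10 µM is just as suitable if it arrives sooner. BTP2 at 1 to 3 µM is often cheaper, but acts slowly and also affects TRPM4.

I'd skip the plasmid, since untransfected cells would mask inhibition of secretion and optimising electroporation could eat your five weeks. Keep the 2-APB for practice runs at 50 µM, as it also affects IP3 receptors and TRP channels.

For the first experiment:

- Sensitise overnight with about 0.5 µg/mL anti-DNP IgE, then wash into Tyrode's with 1.8 mM calcium and 0.1% BSA.
- Preincubate with Synta66 or 0.1% DMSO for 30 to 60 minutes and keep it present throughout. Run both assays at 37 °C, because secretion is poor at room temperature.
- For imaging, load 2 µM Fura-2 AM for 30 minutes and record every 2 to 3 seconds. If dye leaks, add 2.5 mM probenecid to both assays.
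- Try 1, 10 and 100 ng/mL DNP-BSA, and choose a dose giving both spikes and measurable secretion, since high doses tend to give plateaus.
- Measure β-hexosaminidase release in triplicate at 20 minutes, with unstimulated wells and 0.1% Triton lysates for total content.
- Include calcium-free wells with 0.5 mM EGTA to show what complete loss of influx looks like.

Expect a few early spikes from stored calcium to survive, while sustained spiking and secretion fall sharply. If spiking persists, check the block with 1 µM thapsigargin and calcium add-back, and compare with 1 to 5 µM gadolinium in buffer free of phosphate, bicarbonate and BSA.

Check that the lab has IgE, antigen and substrate before spending the money, then do the antigen titration while the inhibitor ships.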